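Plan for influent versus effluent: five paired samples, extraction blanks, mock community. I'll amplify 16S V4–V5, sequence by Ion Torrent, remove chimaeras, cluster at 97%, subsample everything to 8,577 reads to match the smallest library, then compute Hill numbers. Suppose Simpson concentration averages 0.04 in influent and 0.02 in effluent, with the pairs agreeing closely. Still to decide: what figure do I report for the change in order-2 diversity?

Order-2 diversity is the reciprocal of Simpson concentration, so influent gives 1/0.04 = 25 and effluent gives 1/0.02 = 50 effective OTUs. Could 8,577 reads be too few? Subsampling loses rare taxa, but this index sums squared proportions, so they barely count. An OTU at 1% still gets about 86 reads, and the finite-sample bias is roughly 1/8,577, under 1% of either value. The depth is ample.

For the final table, I'll invert each sample separately and take the interval from the five paired log ratios. The figure to report is a doubling of order-2 diversity, from about 25 to 50 effective OTUs, or a 100% increase.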